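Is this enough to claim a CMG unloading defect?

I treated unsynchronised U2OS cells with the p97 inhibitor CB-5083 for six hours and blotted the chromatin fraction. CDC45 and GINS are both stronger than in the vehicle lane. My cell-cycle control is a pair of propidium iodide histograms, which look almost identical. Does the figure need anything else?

It needs evidence that the treated cells were advancing. Inhibiting p97 appears to stall all phases together, so even a nearly motionless culture can give a normal histogram. Stalled forks retain CDC45 and GINS, and your blot cannot distinguish them from terminated replisomes.

In parallel dishes, give 10 µM EdU for 20–30 minutes before any drug. Harvest one immediately, wash the others, and add CB-5083 or vehicle. Collect at three hours, six hours, and when a pilot shows that controls finish S phase. Stain for EdU, DNA and phospho-histone H3.

For undivided EdU-positive cells, calculate position = (mean DNA signal − G1 peak)/(G2 peak − G1 peak). Check that vehicle cells move from roughly 0.5 towards 1, and compare the increases. Also count labelled cells reaching 4N or returning to G1, compare mitotic fractions, and give separate dishes a final EdU pulse.

With normal progression and synthesis, excess CDC45 in G2 supports your claim. With a lag, your bands may overstate the defect. Seek confirmation by depleting LRR1 or UBXN7, checking that EdU incorporation stays normal.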